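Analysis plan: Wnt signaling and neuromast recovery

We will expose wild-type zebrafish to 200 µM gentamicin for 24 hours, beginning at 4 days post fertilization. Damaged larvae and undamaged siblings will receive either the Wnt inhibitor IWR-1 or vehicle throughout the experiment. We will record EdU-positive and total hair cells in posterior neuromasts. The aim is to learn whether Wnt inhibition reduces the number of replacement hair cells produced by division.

The labeling window will be settled first. EdU added only after this exposure can miss some or all of the damage-induced increase in labeled hair cells despite regrowth, leaving little for an inhibitor to reduce.

Damaged and undamaged larvae without inhibitor will receive 500 µM EdU for 24 hours, either concurrently with gentamicin or from washout, followed in each case by a 48-hour chase. We will use whichever window reveals an excess in damaged fish, or cover both if both do. Should neither, we will confirm cell loss, regrowth and click detection before proceeding.

The primary outcome will be each larva's mean number of EdU-positive hair cells in P1 to P3, with about ten larvae per group per fixation. The inhibitor effect is (damaged minus undamaged with IWR-1) minus (damaged minus undamaged with vehicle). Regrowth will be calculated separately as the mean total per neuromast in P1 to P9 after recovery, less the group's washout mean.

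If fish are too scarce for the preliminary comparison, we will give EdU with gentamicin, chase for 48 hours, and report hair cells derived from precursors labeled during exposure.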